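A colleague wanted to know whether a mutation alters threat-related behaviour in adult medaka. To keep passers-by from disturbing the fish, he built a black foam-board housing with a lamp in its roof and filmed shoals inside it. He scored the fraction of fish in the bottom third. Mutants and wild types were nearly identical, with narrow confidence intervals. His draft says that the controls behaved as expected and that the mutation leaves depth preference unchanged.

The conclusion goes beyond the recordings, which describe only sheltered fish. In zebrafish, an enclosure can abolish pronounced mutant bottom-dwelling while scarcely moving the wild types. Expected control behaviour and narrow intervals would look just the same if that were happening here. The evidence concerns one zebrafish gene family, and whether it extends to medaka is unknown, but he can check directly.

He should run fresh shoals of both genotypes in two interleaved conditions. One uses his housing, and the other places the same tank, uncovered, on a table with a broad view of the room. He should fill it to the same mark and match the light with a lux meter.

He also needs to score all three thirds, including in his existing footage. Enclosure can bring out surface-dwelling, which a bottom count may miss.

Taking each shoal as one observation, he should estimate the genotype gap in each condition and test whether the gaps differ. Until then, the draft should say only that no difference in bottom occupancy was detected inside the housing.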